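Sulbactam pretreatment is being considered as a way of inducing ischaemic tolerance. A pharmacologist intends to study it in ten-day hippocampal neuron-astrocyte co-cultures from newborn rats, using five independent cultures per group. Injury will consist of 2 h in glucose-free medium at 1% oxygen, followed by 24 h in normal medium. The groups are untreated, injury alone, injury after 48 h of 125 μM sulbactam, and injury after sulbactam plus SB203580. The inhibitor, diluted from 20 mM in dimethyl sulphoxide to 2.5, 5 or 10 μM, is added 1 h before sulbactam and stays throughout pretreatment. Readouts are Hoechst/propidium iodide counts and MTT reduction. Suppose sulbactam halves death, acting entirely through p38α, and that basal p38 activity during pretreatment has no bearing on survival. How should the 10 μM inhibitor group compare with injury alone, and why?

SB203580 competes with ATP at p38α and p38β, and 10 μM is ordinarily enough to suppress most p38α signalling in cells. Because it arrives an hour before sulbactam and remains for the whole pretreatment, it covers the period in which tolerance would be induced. Blocking basal p38 activity during that period has, by assumption, no effect on survival.

One risk is that inhibitor carried into the injury could itself protect, since p38 activation can contribute to ischaemic death. This would require substantial inhibition to persist after the medium is replaced. SB203580 is reversible and cell-permeant, however, and the exchange needed to remove glucose also removes the drug, with a further change at recovery. Any brief return of p38 signalling at washout is also unlikely to reproduce 48 hours of conditioning, particularly as sulbactam leaves at the same time.

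Solvent or off-target toxicity could instead push death above that of injury alone. The 2,000-fold dilution gives only 0.05% dimethyl sulphoxide, which these cultures normally tolerate. The inhibitor does affect some other kinases at 10 μM, but there is no particular reason to expect a survival effect approaching the twofold difference under study.

The 10 μM group should therefore look about the same as injury alone, with a similar propidium iodide-positive fraction and similarly depressed MTT reduction. If injury killed an illustrative 40% of cells and sulbactam lowered this to 20%, the inhibitor would return it to roughly 40%. It prevents the protective state from developing, so the cells meet the insult effectively unconditioned.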